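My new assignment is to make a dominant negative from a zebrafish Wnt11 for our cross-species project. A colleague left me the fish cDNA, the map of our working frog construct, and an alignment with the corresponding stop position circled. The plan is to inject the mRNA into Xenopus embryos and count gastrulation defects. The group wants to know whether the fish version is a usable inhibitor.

Counting defects from one construct could fool me twice. Few defects might only mean a badly placed stop, while many could come from either active or inhibitory ligand. A drop in β-catenin reporter signal would be just as ambiguous.

The circled position is only a candidate. Human WNT11 gains potency when cut 12 residues before the traditional site, despite losing the conserved cysteine, whereas frog Wnt11b loses potency. One pair of orthologs can't tell me which way the fish protein will go.

So I'll clone the circled stop, one about 12 residues earlier, and another neighbor in a single round, checking that none picks up vector-encoded residues. Siblings will get equal dorsal mRNA doses, with intact fish ligand and our frog inhibitor for comparison.

For the western I need an epitope present in every fish construct. I'll express each band relative to its loading control, then relative to full length. I'll also tally left, right, bilateral and absent pitx2c separately. I want plentiful protein and a shift toward absent expression. A mainly bilateral shift would suggest I've added signaling.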